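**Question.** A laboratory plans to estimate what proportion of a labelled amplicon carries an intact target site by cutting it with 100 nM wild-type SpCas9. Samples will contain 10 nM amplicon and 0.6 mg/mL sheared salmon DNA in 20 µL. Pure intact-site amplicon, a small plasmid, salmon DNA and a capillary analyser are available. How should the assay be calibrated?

**Model answer.** The measurement treats a lack of response as a property of the analyte, although abundant other material can draw on the reagent that produces the response. Where a fixed supply is spread among many takers, capable responders may get none. A crowded fungus, for example, barely makes pigment in answer to a nearby bacterium, possibly because too little signal reaches each cell.

Here Cas9 is the signal, and the salmon DNA probably diverts it from the amplicon. Intact sites left uncut would be counted as altered. Standards in a milder background would fail to correct this, so the intact proportion would be underestimated.

Plasmid is such a background. It is an empirical finding that sheared genomic DNA inhibits much more at equal mass. Under these conditions, even fully intact target shows an early plateau near one fifth, although its fast rate resembles that in plasmid. A PAM-relaxed enzyme would give no detectable cleavage.

Therefore test pure intact-site amplicon in 0, 0.01, 0.05, 0.2 and 0.6 mg/mL salmon DNA, titrating any other background independently. Add Cas9 last and measure both amplitude and rate from seconds to two hours. Choose a dose with a high, reproducible plateau, dilute the samples to it, and prepare standards with matching amplicon and salmon DNA concentrations.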